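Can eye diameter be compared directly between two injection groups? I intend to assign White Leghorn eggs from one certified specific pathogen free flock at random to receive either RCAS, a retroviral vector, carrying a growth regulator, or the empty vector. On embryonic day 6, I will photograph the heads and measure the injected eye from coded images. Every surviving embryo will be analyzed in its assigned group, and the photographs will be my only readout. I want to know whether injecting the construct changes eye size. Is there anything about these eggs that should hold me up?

No, your comparison can go ahead. The trouble associated with such eggs concerns staining for Gag, the viral proteins p19 and p27 that people commonly use to locate RCAS. Some certified White Leghorn flocks yield embryos whose retina, brain and head mesenchyme stain for these proteins at day 6 without ever meeting the vector. If you kept only embryos with Gag-positive eyes, you could admit failed injections as successes. That design would call for staining serial sections from about eight uninjected embryos beforehand.

In your design, random assignment decides the group, every survivor is included, and the outcome comes from a photograph. No Gag signal selects or scores anything, so this staining error has no route into your answer. Screening the flock would contribute nothing to it.

Photograph the eyes at the same magnification and orientation, with a scale, and finish measuring before you decode the images. Treat each embryo as one observation. Then report survival in both groups and the difference in mean eye diameter, with its confidence interval.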